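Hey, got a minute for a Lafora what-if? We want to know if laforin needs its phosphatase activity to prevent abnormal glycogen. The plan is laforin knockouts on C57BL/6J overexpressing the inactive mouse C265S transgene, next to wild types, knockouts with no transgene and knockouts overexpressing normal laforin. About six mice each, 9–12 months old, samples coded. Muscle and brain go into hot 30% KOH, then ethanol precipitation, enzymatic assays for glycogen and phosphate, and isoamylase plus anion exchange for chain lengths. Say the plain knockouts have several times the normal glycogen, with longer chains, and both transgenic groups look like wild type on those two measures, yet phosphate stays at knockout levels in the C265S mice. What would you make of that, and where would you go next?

The informative feature is that phosphate separates from glycogen amount and structure. Could C265S retain enough activity to rescue when overexpressed? Replacing the catalytic cysteine removes the nucleophile, and phosphate remaining at knockout levels independently argues against meaningful activity on glycogen.

Could extraction hide abnormal material? Hot KOH recovers both soluble glycogen and Lafora body polyglucosan, and glycogen phosphate largely survives it. The excess detected in plain knockouts shows that the method works, although a few residual bodies could escape a bulk measurement.

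Overexpression limits the claim somewhat. Abundant mutant protein might protect glycogen by binding it more extensively than native laforin does. That could exaggerate the rescue, but it would still be rescue without catalysis.

The best reading is that laforin's phosphatase activity controls glycogen phosphate but is dispensable, in these mice, for preventing accumulation and long chains. Excess phosphate alone is therefore insufficient to cause either defect, which points to a noncatalytic role, most plausibly with malin. The next steps are diastase-resistant PAS staining to confirm that Lafora bodies are absent, a C265S knock-in to test rescue at native expression, and a cross onto a malin knockout to test whether rescue requires malin.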